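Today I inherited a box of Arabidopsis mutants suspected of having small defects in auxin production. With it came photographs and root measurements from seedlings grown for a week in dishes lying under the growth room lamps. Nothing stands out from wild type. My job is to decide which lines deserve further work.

A mildly auxin-deficient root can look healthy or badly damaged depending on how its plate was positioned and lit. I therefore cannot discard anything yet. Even wei8/taa1 would probably have passed this inspection, although vertical growth with a dark-to-light shift gives it the poor gravitropism and degenerating meristems typical of wei8 tar2.

I will sow each line alongside wild type and wei8, stratify, and trigger germination with light. Then comes the essential part: the plates stand on edge for three days of darkness and remain so for four days of uninterrupted light.

From photographs of untouched roots, I will calculate downward progress divided by root length. Confocal images with propidium iodide will give me meristem size and the frequency of degeneration.

This effect is documented mainly in one mutant, so my own wei8 must look clearly abnormal before negatives count. If it does not, I will compare positions and schedules using the controls. Promising lines will then go on to auxin measurement or rescue.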